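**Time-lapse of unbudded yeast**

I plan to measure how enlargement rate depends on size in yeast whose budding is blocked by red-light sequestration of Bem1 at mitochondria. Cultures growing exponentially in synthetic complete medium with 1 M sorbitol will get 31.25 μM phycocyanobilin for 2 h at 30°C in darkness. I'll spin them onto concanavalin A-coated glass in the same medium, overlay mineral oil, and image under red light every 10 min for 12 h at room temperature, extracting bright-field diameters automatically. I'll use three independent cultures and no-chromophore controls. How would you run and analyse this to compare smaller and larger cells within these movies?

If these movies gave a wrong answer despite clean controls, I would look first at how the largest cells were measured. Your no-chromophore cells keep budding and never reach those sizes. As an attached sphere grows from 5 to 10 μm across, its equator rises about 2.5 μm, enough to shift a bright-field edge and mimic slowing at fixed focus. A short z-stack largely removes this risk.

The controls also cannot separate size from time under arrest, because cells are biggest late, when nutrients or physiology may have changed. This could matter over 12 h, but sparse seeding limits depletion, and the spread of starting sizes lets you compare small and large cells at the same time.

Sorbitol could lower the absolute rate, but to distort your comparison it would have to affect sizes differently. Your cells are already adapted and stay in the same medium under oil, so there is no osmotic step. I would keep it, since it protects enlarged cells from lysis.

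Run it as planned, with z-stacks and time to settle at room temperature. Start initially budded cells after they finish dividing, and record budding escape and lysis by size. Fit diameter slopes over roughly 1 to 2 h windows, convert to volume for round cells, and relate rate to mid-window size, accounting for time since arrest and culture. Report both absolute and per-volume rates. A log-log slope of volume gain against volume near 0 indicates constant gain, 2/3 surface-proportional growth, and 1 exponential growth.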